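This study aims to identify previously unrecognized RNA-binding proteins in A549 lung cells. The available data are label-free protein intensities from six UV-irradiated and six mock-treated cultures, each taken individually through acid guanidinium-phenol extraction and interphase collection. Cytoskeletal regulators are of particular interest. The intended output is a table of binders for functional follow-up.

The irradiated and mock cultures never shared an extraction tube. Because irradiation also raises interphase recovery of uncrosslinked protein, the mock values underestimate background, however significant the contrast. Existing hits will be reported only as "UV-enriched candidates."

We will repeat the comparison with SILAC populations pooled equally before extraction, which equalizes free-protein recovery. Candidates that remain enriched will be immunoblotted in matched RNase-treated and untreated aliquots. A protein will enter the binder table only if digestion intensifies its band at the expected mass. Absent or unchanged bands will be recorded as unresolved.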